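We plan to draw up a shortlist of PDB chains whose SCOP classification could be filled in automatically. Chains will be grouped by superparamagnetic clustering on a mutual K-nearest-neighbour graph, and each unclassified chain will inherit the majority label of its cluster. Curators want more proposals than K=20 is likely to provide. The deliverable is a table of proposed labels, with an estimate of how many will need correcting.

The proposals depend on cluster purity, so we will extend coverage in stages. Reclustering PDB with all neighbours instead of K=20 covers only a few percent more sequences and raises errors by over a third. Most added errors fall among previously clustered sequences, so reviewing only the newcomers would miss them.

Pairs with E above 0.1 will be dropped, and distances set to d = −1/log10(E). Starting at K=2, we will scan temperature from 0.0001 to 2 and extract leaves, meaning clusters that melt without yielding two or more subclusters of at least three members. Their assignments will be frozen. Each leaf will be replaced by the member with the smallest summed distance to the rest. Representatives and unassigned chains will then be clustered at K=6, with the cycle repeated at 20, 64 and all neighbours.

We expect roughly 5–10% more coverage than at K=20 and an error rate a sixth to a third lower. Withheld SCOP labels will provide the estimate of corrections needed, and the table will come from the final staged clusters.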